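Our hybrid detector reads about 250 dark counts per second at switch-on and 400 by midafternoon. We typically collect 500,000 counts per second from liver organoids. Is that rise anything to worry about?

No, that rise is nothing to worry about. At 400 counts per second, dark counts are just 0.08% of your signal, and a modest climb is normal as the detector and room warm up. They also arrive randomly relative to the laser pulses, so in lifetime measurements they form a tiny flat background that the fit's offset handles.

Carry on as usual, and look into it only if:

- The switch-on value creeps up over weeks, or suddenly jumps severalfold and stays there. Check the cooling and ask about recent overexposure.
- The reading changes with the room lights, which indicates a light leak.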